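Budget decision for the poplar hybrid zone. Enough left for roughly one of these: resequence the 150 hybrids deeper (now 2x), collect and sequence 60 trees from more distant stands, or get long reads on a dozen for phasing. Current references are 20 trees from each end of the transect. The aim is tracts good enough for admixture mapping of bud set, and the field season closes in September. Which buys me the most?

I'd buy the 60 distant trees. Twenty per side gives noisy allele frequencies, and trees at the ends of a poplar transect may themselves be introgressed, a bias that deeper hybrid sequencing won't fix. Meanwhile, 2x is usually enough for tracts between well-differentiated species with a method that uses read counts, such as Ancestry_HMM.

Take 30 per species across three to five stands each, at about 8 to 10x. Stay clear of plantings and other poplar species, space trees widely to avoid clones, and dry young leaves on silica.

Before committing, spend a week on your existing data. Check the references for admixture with NGSadmix, then simulate 2x hybrids from held-out references and see how well you recover their tracts. Look for public genomes too, since several poplars are extensively resequenced.

Deeper sequencing wins if your references prove clean or public data fill the gap, especially if the tracts are short or you also want individual SNP associations. Long reads come last because admixture mapping needs only ancestry dosage, though they would help resolve a suspected inversion.

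Collect before September regardless, since leaves are cheap and sequencing can wait. With 150 hybrids you will mainly detect large effects, so protect time for scoring bud set, and account for genome-wide ancestry, kinship and latitude or elevation.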